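Can something you aren't measuring hide what you are? In mass spectrometry of plasma, removing most sodium can strengthen signals from some amino acids, even their sodium-bound forms. Sodium probably hinders them from becoming the ions that the instrument counts.

Likewise, enzymes that detect a sugar polymer from algae can find nothing in concentrated culture medium that contains it. Other polymers, concentrated alongside, possibly block the enzymes. Both measurements suffer from the target's companions.

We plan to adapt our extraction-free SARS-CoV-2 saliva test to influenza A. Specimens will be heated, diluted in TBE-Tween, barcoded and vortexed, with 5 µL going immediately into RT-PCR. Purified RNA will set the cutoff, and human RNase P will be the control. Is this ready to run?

Not quite, because unpurified material enters a reaction calibrated without it, and any interference will depress only the specimens' signals. Here viral RNA is the target, and salivary particles are the probable counterpart of sodium or stray polymers. Weak infections could be missed.

Resuspending particles can raise SARS-CoV-2 threshold cycles (Ct) and cause false negatives. Laboratories differ on this, and for influenza it is only a suspicion.

1. Finish mixing, then stand tubes upright for at least five minutes.
2. Draw 5 µL of supernatant, avoiding sediment.
3. Before screening, compare Ct and detection in individual spiked salivas, mixed and settled.
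4. Expect that some viral signals may still vanish despite normal RNase P. Extract RNA from doubtful negatives.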